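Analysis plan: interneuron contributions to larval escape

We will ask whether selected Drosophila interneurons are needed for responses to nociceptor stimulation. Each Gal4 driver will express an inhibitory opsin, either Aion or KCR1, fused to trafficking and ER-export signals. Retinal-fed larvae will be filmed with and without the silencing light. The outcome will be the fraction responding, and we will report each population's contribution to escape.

A simple light-versus-dark difference could pass off already impaired animals as a clean result. With these signals, 20xUAS Aion can weaken larval nociceptive behavior before activation and still give further inhibition.

We will therefore start Aion at 5xUAS, which silences adequately, and KCR1 with its validated 20xUAS lines, which preserve unlit memory. Our first comparison will set unactivated, retinal-fed larvae against driver-only and effector-only controls. Any mismatch will prompt retesting with stray light excluded and Aion given closing light. Persistent mismatches will prompt trying lower expression. We will estimate silencing effects from lines whose baselines match.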